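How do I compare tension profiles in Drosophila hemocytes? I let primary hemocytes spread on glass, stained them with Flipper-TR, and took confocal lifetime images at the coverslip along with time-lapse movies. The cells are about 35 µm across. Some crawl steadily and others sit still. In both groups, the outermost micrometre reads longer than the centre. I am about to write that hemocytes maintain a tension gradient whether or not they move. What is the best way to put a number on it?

That sentence could credit your stationary cells with a gradient they do not have. Cells on glass show a high-lifetime rim over the outer 1–2 µm even at retracting edges or after actin arrest, and adhered lipid vesicles show one too. The likely reason is that the optical section at the outline includes unattached membrane, which reads around 0.25 ns above attached membrane. Your outermost micrometre falls entirely in this zone.

What identifies a protrusion-driven gradient is its reach. It declines almost linearly over 10 µm or more, totalling only about 0.2 ns. Here is how to isolate it.

1. Label stretches of edge as advancing, retracting or still from your movies. Do not infer this from cell shape.
2. Give every pixel its distance d to the nearest edge, and average lifetimes in 0.5 µm steps within each sector.
3. Pool the retracting profiles and see where they become flat. Drop everything closer to the edge than that, in all sectors. A sensible first guess is 2–3 µm.
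4. For each cell, fit τ(d) = a − G·d from that cutoff to about 10–12 µm. Shorten the range if the pooled advancing profile plateaus earlier, and apply the same range to both groups.
5. Compare G, in ns/µm. Persistently migrating cells typically give around 0.01–0.02, although hemocytes may differ.
6. Check that retracting sectors give slopes near zero and that starting 1 µm deeper hardly matters. These ranges are rules of thumb, so the checks count.

For an experimental control, apply 20 µM Y-27632, 5 µM latrunculin B and 8 µM jasplakinolide, and verify that your cells' edges freeze. The long slope should vanish while the rim stays. Very thin lamellipodia can blend both surfaces beyond the cutoff, so the correction is imperfect.

If your stationary cells are flat beyond the rim, report no detectable long-range gradient in them.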